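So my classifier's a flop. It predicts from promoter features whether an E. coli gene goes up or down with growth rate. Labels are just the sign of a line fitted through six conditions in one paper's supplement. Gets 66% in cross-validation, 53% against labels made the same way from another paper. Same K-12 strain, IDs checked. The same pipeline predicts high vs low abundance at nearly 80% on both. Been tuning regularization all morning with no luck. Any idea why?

I suspect the labels. A six-point slope carries one experiment's noise and growth conditions, so its sign often flips between datasets. Your abundance result suggests the pipeline works, and regularization can't repair an unreliable target.

Stop tuning and plot the two papers' slopes against each other. Count how often the signs agree, first for all shared genes, then for those with clear trends. Check the majority-class baseline too, because 66% may mean no skill at all.

Then build consensus labels, leaving your test paper out. Collect every wild-type, steady-state E. coli protein dataset spanning at least a twofold range of growth rates. Regress ln(copy fraction) on growth rate separately in each, so lab offsets can't mimic trends. For genes present in most datasets, average the slopes with weights of 1/SE², checking that no small dataset dominates. Rebuild from about 100 random subsets of conditions at several sizes. If accuracy is still climbing at full size, label noise probably still limits you.

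If disagreement sits around zero, train on genes whose consensus slope is at least three standard errors from zero, with roughly a 1.5-fold change across the range. Fix those thresholds before scoring on the second paper, whose own noise will cap your score. If too few genes remain, predict the slope itself, weighted by its precision.

If the slopes correlate but are offset from the diagonal, normalization has moved the zero. A gene can rise per cell while falling as a fraction of the total. Recompute fractions over the shared genes and refit, or classify the top versus bottom quarter of slopes within each dataset.

If even strong slopes disagree, look at how growth was varied. Carbon limitation, nitrogen limitation and translation inhibition can push the same gene in different directions, and a single rich-medium or stationary-phase point can determine the whole line. Drop each condition in turn to see which signs survive. If you care about one limitation, combine only matching datasets.

When you rerun, keep each operon within one fold, since shared promoters inflate cross-validation, and report balanced accuracy. If the labels now reproduce but prediction stays poor, the features are the likely limit. I'd then add sigma factor and CRP assignments from RegulonDB, plus discriminator GC content as a proxy for ppGpp sensitivity.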